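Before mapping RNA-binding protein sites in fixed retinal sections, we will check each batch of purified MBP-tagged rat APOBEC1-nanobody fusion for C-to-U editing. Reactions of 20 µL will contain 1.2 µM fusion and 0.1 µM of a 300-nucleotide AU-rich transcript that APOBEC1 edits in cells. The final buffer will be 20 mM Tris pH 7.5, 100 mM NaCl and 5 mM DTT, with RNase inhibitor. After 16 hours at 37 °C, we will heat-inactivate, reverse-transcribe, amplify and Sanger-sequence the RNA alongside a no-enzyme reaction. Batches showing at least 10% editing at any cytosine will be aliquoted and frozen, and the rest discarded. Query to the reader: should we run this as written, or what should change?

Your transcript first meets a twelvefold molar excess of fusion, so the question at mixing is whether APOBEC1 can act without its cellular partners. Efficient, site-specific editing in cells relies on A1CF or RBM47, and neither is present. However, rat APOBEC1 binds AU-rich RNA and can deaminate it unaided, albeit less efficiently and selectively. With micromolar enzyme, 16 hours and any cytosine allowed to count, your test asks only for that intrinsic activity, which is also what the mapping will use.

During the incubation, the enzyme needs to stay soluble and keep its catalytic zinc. I have been assuming that meeting those needs is enough, and with MBP attached and no EDTA, both should be met. Yet nothing you describe shows that a good batch works in this particular buffer, and a blank trace sends it to the bin.

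Reasoning would not flag 100 mM NaCl, which is an ordinary choice. The exception emerged when the purified fusion was tested experimentally: editing tends to become undetectable by Sanger sequencing at around 75 mM, while low salt gives only about a quarter conversion overnight at 37 °C. The mechanism is unknown and the evidence thin. Results also vary between labs, so splitting one batch across a few salt concentrations is the way to learn your own limit.

Do not run it as written, because you risk discarding active batches. Lower final NaCl to about 20 mM, counting what the protein stock brings in, and keep the other conditions. Before applying the 10% rule, test one batch at 20, 50 and 100 mM to check that the low-salt condition gives a clear signal.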